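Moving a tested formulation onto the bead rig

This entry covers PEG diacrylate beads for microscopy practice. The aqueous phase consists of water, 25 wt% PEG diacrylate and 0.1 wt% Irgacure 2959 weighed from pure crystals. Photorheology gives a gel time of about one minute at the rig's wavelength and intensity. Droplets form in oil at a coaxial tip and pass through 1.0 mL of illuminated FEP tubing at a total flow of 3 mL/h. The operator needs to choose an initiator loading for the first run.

Keep the loading that worked on the rheometer. Carrying over a film loading causes trouble when the initiator is formulated in surfactant, as water-dispersible TPO is, because the carrier lowers interfacial tension and promotes jetting. Such powders are best started near 0.001 wt%. Crystalline Irgacure 2959 has no carrier, so a hundredfold cut would only put the cure at risk.

1. Dissolve the initiator fully at 0.1 wt%, because leftover crystals can block the tip.
2. Confirm the exposure by dividing illuminated volume by total flow. Here it is 20 minutes, comfortably more than ten times the gel time.
3. Start the oil, then the aqueous feed, and adjust them until drops detach at regular intervals. Regular dripping is what gives even beads.
4. Wait at least one residence time before collecting, so that start-up droplets leave the tubing.
5. Image about 100 beads in oil and take an FTIR spectrum, since size and cure can fail separately. Accept a well-converted batch whose diameter coefficient of variation is under 10%.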